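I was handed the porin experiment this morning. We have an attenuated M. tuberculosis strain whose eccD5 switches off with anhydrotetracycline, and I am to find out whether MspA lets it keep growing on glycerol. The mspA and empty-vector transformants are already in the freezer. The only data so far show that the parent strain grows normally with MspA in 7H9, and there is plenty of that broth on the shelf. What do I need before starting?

Growth curves in 7H9 can understate rescue, because its zinc and its copper can each inhibit a porin-expressing ESX-5 knockdown, even unrepressed. Our healthy parent therefore cannot vouch for the broth, and dropping only copper would leave me with the zinc. I will mix the base from individual ingredients without copper, zinc, iron or albumin, using glycerol and tyloxapol. Iron is tolerated, so I can restore 40 mg/L ferric ammonium citrate if growth is poor. Since the evidence comes from one strain, I will also add each metal back separately.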